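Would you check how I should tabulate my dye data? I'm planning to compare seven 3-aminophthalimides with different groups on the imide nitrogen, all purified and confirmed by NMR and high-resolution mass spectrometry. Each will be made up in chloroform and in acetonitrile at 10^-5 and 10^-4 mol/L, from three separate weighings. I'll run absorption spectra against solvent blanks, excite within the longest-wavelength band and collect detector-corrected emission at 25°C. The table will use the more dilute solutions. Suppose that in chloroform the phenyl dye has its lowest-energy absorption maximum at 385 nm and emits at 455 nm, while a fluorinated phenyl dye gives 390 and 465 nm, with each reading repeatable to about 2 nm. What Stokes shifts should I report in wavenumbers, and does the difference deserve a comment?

What I notice first is the 2 nm repeatability, because your shifts are 70 and 75 nm and their difference rests on four readings. In wavenumbers, 2 nm is about 135 cm⁻¹ at the absorption peaks and 95 cm⁻¹ at the emission peaks. Treating those errors as independent gives roughly 160 to 170 cm⁻¹ on each shift and 230 cm⁻¹ on their difference.

Convert each maximum before subtracting, using 10⁷ divided by the wavelength in nanometres. The phenyl dye gives 25,974 − 21,978 = 3,996 cm⁻¹, and the fluorinated dye gives 25,641 − 21,505 = 4,136 cm⁻¹. They differ by 140 cm⁻¹, which is inside that uncertainty.

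Could your choice of excitation wavelength move the emission? That would need a second emitter or relaxation slow enough to compete with fluorescence. These are purified, dilute dyes excited in their lowest band, and chloroform relaxes around them in picoseconds while emission takes nanoseconds. Exciting elsewhere in the band should change the brightness and leave the maximum where it is.

I'd list both maxima for each dye and report Stokes shifts of about 4,000 and 4,100 cm⁻¹, each ± roughly 200 cm⁻¹, specifying chloroform, 10⁻⁵ mol/L and 25°C. One sentence of comment is enough: the fluorinated dye's bands lie slightly to the red, most clearly in emission, but the two Stokes shifts are indistinguishable at this precision.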